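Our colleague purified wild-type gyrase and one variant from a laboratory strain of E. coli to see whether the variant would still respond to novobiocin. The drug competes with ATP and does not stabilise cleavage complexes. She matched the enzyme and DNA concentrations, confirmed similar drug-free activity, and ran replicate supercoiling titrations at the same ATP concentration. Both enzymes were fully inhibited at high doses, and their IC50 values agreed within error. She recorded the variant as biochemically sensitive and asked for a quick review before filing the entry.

Her conclusion stands. An unchanged IC50 can mislead when the drug is a topoisomerase poison, because a variant may still be inhibited while trapping very little broken DNA. In that case, a sensitive call also needs a comparison of baseline-subtracted cleavage plateaus. Novobiocin, however, competes with ATP and does not stabilise cleavage complexes, so there is no drug-induced plateau to lose. Inhibition of catalysis is the relevant effect, and she measured it under matched conditions. She should file the entry as written, with both IC50 values and their uncertainties.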